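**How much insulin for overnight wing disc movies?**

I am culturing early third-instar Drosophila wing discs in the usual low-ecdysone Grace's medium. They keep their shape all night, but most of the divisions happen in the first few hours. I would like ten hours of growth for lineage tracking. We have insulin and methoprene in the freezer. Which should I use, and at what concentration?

**Best answer:** Try adenosine deaminase before either hormone. Add it fresh to 8.3 ng/ml, which is 41.5 µl of a 10 µg/ml dilution per 50 ml. Adenosine outside cells can suppress their division, and your explants have lost the larva's supply of enzymes that remove it. The evidence in young discs is largely practical experience, so split siblings between enzyme and vehicle at dissection, then check mitoses and volume gain late in the movie. If nothing improves, look into oxygen, compression and insulin. Leave the methoprene frozen, as it reportedly doesn't help.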